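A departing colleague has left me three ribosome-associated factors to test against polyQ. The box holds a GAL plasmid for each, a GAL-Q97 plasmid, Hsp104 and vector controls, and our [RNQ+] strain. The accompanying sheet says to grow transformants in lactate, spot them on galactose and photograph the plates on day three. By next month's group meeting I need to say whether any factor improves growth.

I should add an overnight incubation in selective 2% galactose before spotting, and base my calls mainly on those cultures. Following the sheet alone makes each factor race against Q97 aggregation, which takes only hours. Hsp104 itself can come out of that as mere dots. With the extra night, working suppressors can fill their spots while inactive genes still fail.

I'll transform everything together from the same stock and split several independent lactate cultures per construct, leaving one half uninduced. Next morning I'll normalize both halves and plate tenfold dilutions on selective galactose and glucose. Weaker glucose growth after induction may simply reflect polyQ killing.

The dots from the uninduced halves deserve counting. If one factor keeps producing them and the vector doesn't, that points to suppression. Slow depletion of Rnq1 seeds is the likely reason, though the evidence is slim and I'd need to fractionate Rnq1 to check.

My controls come first: Hsp104 must grow evenly and the vector must stay inhibited. Before presenting a hit, I'll retransform it and blot for Q97.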